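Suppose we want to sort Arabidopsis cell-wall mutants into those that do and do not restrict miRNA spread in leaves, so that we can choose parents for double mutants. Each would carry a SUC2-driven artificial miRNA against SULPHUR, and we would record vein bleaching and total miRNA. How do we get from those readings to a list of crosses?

Bleaching records that enough miRNA arrived, which can remain true when transport falls. Indeed, *pmr5* and *pmr6* retain distinct, reduced SUC2 halos despite impaired movement. Produce the miRNA in the epidermis with ATML1 instead. Bleaching then requires entry into the mesophyll, and these mutants partly regreen.

Next, approximate the mesophyll level as M = fE, where E is the epidermal level and f represents transfer. Total abundance cannot isolate f, but M/E estimates it. Therefore, cross the regreened mutants whose M/E falls below the parent's, even if their total miRNA is low.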